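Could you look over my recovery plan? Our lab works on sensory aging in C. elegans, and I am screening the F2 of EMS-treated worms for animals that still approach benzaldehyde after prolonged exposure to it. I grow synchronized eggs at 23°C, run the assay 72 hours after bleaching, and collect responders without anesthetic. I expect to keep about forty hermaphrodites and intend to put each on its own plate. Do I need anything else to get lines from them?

Recovery becomes difficult when hermaphrodites are selected around Day 4 of adulthood, after most of their sperm are gone. Those screens need young males and can gain offspring from a one-day FUdR pulse at the onset of adulthood. Your assay falls at 72 hours, which is Day 1, so your responders are still self-fertile and need neither measure.

Go ahead as planned. Put each worm on seeded, drug-free NGM, let it self-fertilize, and retest its offspring at the same age beside wild type. Keep the lines in which the behavior is inherited.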